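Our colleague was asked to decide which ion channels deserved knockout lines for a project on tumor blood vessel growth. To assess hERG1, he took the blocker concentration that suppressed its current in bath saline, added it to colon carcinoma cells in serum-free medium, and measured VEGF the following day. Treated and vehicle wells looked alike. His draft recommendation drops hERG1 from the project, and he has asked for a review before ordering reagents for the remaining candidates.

Dropping hERG1 is premature, because the current may have kept flowing. Culture medium can sharply reduce a blocker's effect within minutes, with no serum present. He should apply drug-containing medium from an overnight culture to voltage-clamped hERG1 cells, using matching drug-free medium as the reference. Percentage block equals 100 × (1 − treated current / reference current). Strong block would support his recommendation. Weak block means repeating the VEGF assay with doses reaching one that still blocks strongly after overnight incubation. Until then, the channel should stay on the shortlist as unresolved.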